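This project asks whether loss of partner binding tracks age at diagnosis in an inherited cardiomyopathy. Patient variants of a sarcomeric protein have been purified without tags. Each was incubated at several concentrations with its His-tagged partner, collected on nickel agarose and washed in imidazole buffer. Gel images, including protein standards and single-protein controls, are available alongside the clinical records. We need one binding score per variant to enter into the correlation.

**Score.** We will compare only reactions sharing the same tagged-partner input, bead volume, washes and fraction loaded. Bands will be converted to pmol using each protein's same-gel standards. Specific recovery will be variant recovered with partner minus variant recovered without it. The score will be specific recovery divided by that of wild type, at one common concentration chosen in advance.

**Rationale.** Recovered partner will not be the default denominator. Its retention during imidazole washing may improve upon binding, in which case a lane ratio would push defective variants toward normal and distort their relationship with age.

**Diagnostic.** Because the frequency of this behavior is unknown, we will plot partner recovery by variant and concentration beside the partner-only control. Lane ratios will be acceptable only if independent replicates show nothing beyond random scatter around that control.

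**Clinical comparison.** We will correlate scores with age at diagnosis, then repeat with lane ratios to show the denominator's influence. Scores will not be interpreted as affinities, and key defects will be checked using another capture format.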